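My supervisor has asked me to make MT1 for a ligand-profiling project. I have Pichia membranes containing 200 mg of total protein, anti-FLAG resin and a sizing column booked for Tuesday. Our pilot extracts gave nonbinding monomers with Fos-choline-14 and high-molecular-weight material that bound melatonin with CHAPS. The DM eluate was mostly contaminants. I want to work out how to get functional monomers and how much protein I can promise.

Each of the first two detergents does half the job, so I will use them together. The decision that matters most is to keep CHAPS low. At 0.1% it preserves binding, even though it needs about 0.5% to form micelles alone. Making it the main detergent feels safer but would return me to oligomers. Fos-choline-14 therefore stays at equal weight or above in every purification buffer.

First, I make 50 mM HEPES, pH 7.4, with 500 mM NaCl and 1 µM D600 for use throughout, adding one part cholesteryl hemisuccinate per ten parts detergent.

Next, I suspend the membranes in 100 mL, giving 2 mg/mL, with 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF. After five minutes at room temperature, they get 45 minutes at 100,000 × g.

The supernatant goes over anti-FLAG resin and then the sizing column, both in 0.1% Fos-choline-14 plus 0.1% CHAPS, with no further taper. I can hope for 300–400 µg. Few mixtures have been explored, so if the monomers disappoint, I will titrate only CHAPS and take the least that sustains binding.

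Neither a tidy peak nor binding proves that I have monomers, so I also need negative-stain images. Then comes a saturation curve on protein diluted into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, using gamma globulin and PEG precipitation followed by filtration. Bmax should be around 1,700 pmol/mg. Multiplying by the mass in kDa and dividing by a million suggests that roughly a tenth will be active, which I should mention when promising amounts.

Before handing it over, I will benchmark affinities against mammalian membranes, as binding in yeast membranes can be ten- to a hundredfold weaker. I will also put some into nanodiscs with agonist and look for G protein nucleotide exchange about ten times faster than with empty discs.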